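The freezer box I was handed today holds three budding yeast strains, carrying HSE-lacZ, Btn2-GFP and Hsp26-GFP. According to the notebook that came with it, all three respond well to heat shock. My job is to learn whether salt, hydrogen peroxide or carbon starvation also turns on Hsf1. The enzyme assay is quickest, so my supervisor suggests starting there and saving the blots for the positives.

Passing a heat test doesn't make these strains interchangeable. The lacZ construct may catch peroxide but miss starvation, and the tagged proteins may do the opposite, so requiring both could leave me with nothing. That pattern isn't consistent between labs, and I need to check it here. I'll run all three against each stress, vary dose and duration, and divide by identically handled mocks. Whichever reporter rises reproducibly becomes my readout for that stress, even if it rises alone. My confirmation will be losing that rise when I mutate its promoter's heat shock elements.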